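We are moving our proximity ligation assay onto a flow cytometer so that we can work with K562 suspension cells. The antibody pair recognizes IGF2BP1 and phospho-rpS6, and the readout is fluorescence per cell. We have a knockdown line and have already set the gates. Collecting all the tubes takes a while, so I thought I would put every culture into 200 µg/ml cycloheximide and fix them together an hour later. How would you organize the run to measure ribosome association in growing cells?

Stagger the cultures so that each gets 100 µg/ml cycloheximide for just 15 minutes at 37 °C and goes straight into fixative. An hour at 200 µg/ml is an unreliable holding step. It can deplete a regulator's proximity signal and raise eIF2α phosphorylation, a sign of initiation arrest. Emetine can do the same despite being irreversible. Association lost before fixation is equally invisible to a cytometer and a microscope.

Include vehicle and knockdown tubes, then use mean fluorescence on a linear scale to calculate (treated − knockdown)/(vehicle − knockdown). Lyse unfixed aliquots to measure phosphorylated and total eIF2α, along with IGF2BP1 and phosphorylated and total rpS6 to check epitope levels.

Proceed when the ratio is about one and eIF2α phosphorylation has not risen. Failing that, use less drug, less time or fixation alone. These checks matter because the supporting evidence concerns one protein measured by imaging.

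Your proposed treatment can serve as a disruption control beside a separate puromycin tube. Finally, verify on sucrose gradients that IGF2BP1 accompanies polysomes after brief cycloheximide and departs after puromycin.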